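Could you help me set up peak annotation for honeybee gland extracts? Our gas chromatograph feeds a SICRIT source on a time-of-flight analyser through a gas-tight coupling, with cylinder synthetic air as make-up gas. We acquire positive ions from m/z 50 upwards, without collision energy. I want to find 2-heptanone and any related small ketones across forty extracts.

You would normally search for MH⁺, but your dry make-up gas may leave almost none. An m/z 29 reagent, probably N₂H⁺, can protonate ketones with over 300 kJ/mol to spare, producing spectra resembling collision-induced dissociation. Searching for NO⁺ adducts is unlikely to rescue them.

Bubble make-up gas through pure water so that about three quarters of the inlet flow is humidified. Wait at least eight minutes, keep humidity steady, and then annotate. Evidence across instruments is thin, so lower the scan limit and confirm that a 2-heptanone standard shifts from 45 and 55 to 115 and 133.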